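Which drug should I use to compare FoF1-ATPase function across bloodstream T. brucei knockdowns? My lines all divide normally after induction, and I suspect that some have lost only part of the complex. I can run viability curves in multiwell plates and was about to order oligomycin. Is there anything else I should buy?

Buy carboxyatractyloside too, as your likely screening drug. It blocks the ADP/ATP carrier that feeds the ATPase. Substantial loss of the enzyme can increase sensitivity to it by an order of magnitude or more, whereas oligomycin moves only about twofold, leaving weaker phenotypes buried in noise. Run paired dose curves, reaching millimolar concentrations if needed, and divide the uninduced EC50 by the induced EC50. Few lines have been characterized this way, so try both drugs on a known subunit knockdown first. Verify positives on native blots, since carrier defects could look similar.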